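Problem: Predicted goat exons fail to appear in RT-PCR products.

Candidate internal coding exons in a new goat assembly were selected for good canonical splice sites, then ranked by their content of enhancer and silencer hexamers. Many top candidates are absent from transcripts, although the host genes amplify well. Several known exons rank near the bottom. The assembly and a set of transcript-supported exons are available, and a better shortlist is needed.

Likely cause: The ranking partly measures regional composition. Any piece of an enhancer-rich, silencer-poor intron looks good in isolation. A real exon is better recognized by how it departs from the introns beside it.

Remedy: Rescore every candidate against its own flanks. This is the change that matters most, particularly for silencers.

1. Extract the candidate in the sense orientation and remove 3 nucleotides from both ends.
2. Extract 100 nucleotides from each adjoining intron, leaving gaps of 20 before the exon and 6 after it to avoid splice signals. Flag exons under 46 nucleotides and introns under 126 as beyond the method's established range.
3. Search the three pieces individually, one motif list at a time. Hexamer lists merged from several sources are preferable. A base covered by several matches counts once.
4. Record the covered fraction of the exon as De and that of the two flanks together as Di.
5. Compute (De − Di) / max(De, Di), entering zero when neither has a match.
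6. Promote candidates with positive enhancer values and negative silencer values.

Verification: Support for this approach comes from human exons, so test it in goat. Score your confirmed exons and some repeat-free intronic pseudo-exons with good splice sites. As a guide, human exons center near +0.25 for enhancers and −0.4 for silencers, with pseudo-exons near zero. Tune thresholds by cross-validation, beginning at +0.14 and −0.22, and check that the new ranking beats the old on held-out examples.

If errors persist: Inspect repeat overlaps. In humans, unspliced antisense Alu copies have exon-like silencer scores. Goats lack Alu, but check their repeats by scoring unspliced copies of the same family. Remove terminal exons and those with variable boundaries from this analysis. Retain weak scorers that have transcript support, because young or rarely included exons stand out less.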